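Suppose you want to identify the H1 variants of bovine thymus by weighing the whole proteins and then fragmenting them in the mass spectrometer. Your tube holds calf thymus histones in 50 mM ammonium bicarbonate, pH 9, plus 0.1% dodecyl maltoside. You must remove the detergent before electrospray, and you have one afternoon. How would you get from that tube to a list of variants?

A rushed analysis would report no linker histones at all, along with some apparently new forms of the other histones. That is because acetone precipitation, the natural choice, leaves H1 undetectable from this buffer and adds peaks at +98 Da. Bear in mind that the support for this is modest and not numerical.

Reach for trichloroacetic acid, or TCA. Into 100 µL, slowly drip 33 µL of the 100% (w/v) solution. Wait 30 minutes with the tube on ice, and centrifuge at 10,000 g for 10 minutes. Rinse twice with 500 µL of ice-cold acetone, using 5-minute spins at 16,000 g. Centrifuge at 4°C throughout, and air-dry. You keep H1, but you also enrich it, so don't infer the starting ratios.

Can you count on it working? It does retain H1, but no cleanup is certain in every sample. Look for a pellet that redissolves and H1 peaks free of satellites. Acetone would need to prove itself beside TCA on a divided sample. With one afternoon, choose TCA.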